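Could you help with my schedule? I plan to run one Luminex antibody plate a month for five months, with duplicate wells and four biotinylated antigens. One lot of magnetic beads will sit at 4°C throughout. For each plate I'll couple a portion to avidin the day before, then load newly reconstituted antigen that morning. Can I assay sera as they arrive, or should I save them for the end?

One stock serving for months makes me ask what could change between plates. Proteins left in solution can deteriorate, so late measurements stop matching early ones. The enzyme endothelial lipase, for instance, loses activity as it stands at body temperature, and for unknown reasons heparin hastens the loss enough to mimic inhibition. Beads refrigerated for weeks with antigen attached can likewise read high or low, probably because the antigen is unstable. That's why such batches are frozen at −80°C in single-use aliquots straight after coupling.

But that drift needs protein on the beads during storage, and yours wait bare. Every serum will meet antigen loaded that day. Assay the sera as they arrive, with your usual controls, and leave the uncoupled stock in the refrigerator.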